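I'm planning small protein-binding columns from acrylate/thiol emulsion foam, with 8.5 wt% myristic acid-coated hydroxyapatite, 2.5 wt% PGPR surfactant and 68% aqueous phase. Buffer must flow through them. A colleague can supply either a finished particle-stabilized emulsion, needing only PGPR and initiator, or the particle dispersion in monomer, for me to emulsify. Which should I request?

The offers differ in whether any interface remains to be created when your second stabilizer goes in. Once one material has packed around every droplet, a modest dose of another may find little room.

With the finished emulsion, hydroxyapatite would probably exclude much of the PGPR. It could stay perfectly stable yet cure into closed cells, leaving you with blocked columns.

Ask for the dispersion, with a little thiol held back, so that you can add PGPR just before the last water. Adding it straight to the dispersion can prevent a stable emulsion. Shake in two of three water portions, add PGPR diluted in its own mass of thiol, and shake in the third. Work by hand, as centrifugal mixing may not emulsify it. This timing hasn't helped in every lab, so compare it with early and final addition at equal dose, checking for windows by electron microscopy before casting columns.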